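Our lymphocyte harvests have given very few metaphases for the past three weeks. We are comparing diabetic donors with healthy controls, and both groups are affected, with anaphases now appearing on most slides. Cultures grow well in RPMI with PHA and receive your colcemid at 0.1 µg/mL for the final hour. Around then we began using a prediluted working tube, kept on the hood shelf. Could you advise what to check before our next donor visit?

The likeliest cause is the working tube, as colcemid can lose activity when kept dilute, warm and exposed to light. Anaphases in both donor groups indicate inadequate arrest. Please check the following:

- Replace the tube with fresh stock, stored dark at the label temperature, and dilute only on the day.
- Confirm that the volume added allows for the predilution. For 0.1 µg/mL, a 10 mL culture needs 100 µL of 10 µg/mL solution, or 1 mL of 1 µg/mL.
- Before the visit, split a control culture and compare the old tube with fresh stock for one hour. Fresh stock should restore metaphases and virtually eliminate anaphases.

If anaphases persist, try another lot and send us the original lot number. Keep your donors' fixed pellets at −20°C, since extra slides may recover enough metaphases.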